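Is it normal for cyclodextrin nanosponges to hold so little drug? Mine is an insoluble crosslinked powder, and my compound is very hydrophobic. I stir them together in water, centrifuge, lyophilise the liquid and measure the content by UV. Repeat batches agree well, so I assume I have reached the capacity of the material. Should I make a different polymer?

Best answer: Soak your existing polymer in a concentrated solution of the drug in absolute ethanol, and collect it by filtration. Try 10 mg drug, fully dissolved, and 5 mg carrier per millilitre for two days. Test a pinch first, because some networks go gummy.

An order of magnitude more loading is possible. Ethanol weakens cavity binding, but the far larger supply of dissolved drug seems to outweigh that, and filtering keeps the particles you currently spin away. This isn't established for every compound, so compare against water and 50% ethanol using the same work-up.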